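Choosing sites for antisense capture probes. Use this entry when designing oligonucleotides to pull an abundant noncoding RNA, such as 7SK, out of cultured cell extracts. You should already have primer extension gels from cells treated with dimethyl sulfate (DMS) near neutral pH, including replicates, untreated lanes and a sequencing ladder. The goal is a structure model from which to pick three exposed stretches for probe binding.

1. Plot reproducible U and G stops above background on their own track, because the customary A/C filter throws this information away.
2. Fold using A and C restraints only. A reactive U may be pseudouridine, which seems to react more readily with DMS, so forcing a loop there could create a false target.
3. Check those uridines against known modifications and by CMCT (carbodiimide) mapping, because the association is thinly supported and laboratories disagree. Expose about 30 micrograms of DMS-free total RNA to 0.17 M CMCT in denaturing urea-bicine-EDTA, near pH 9, at 37 °C for 10 minutes.
4. Precipitate and hold in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, at 37 °C for four hours. This clears G and U while pseudouridine stays tagged.
5. Extend primers beside a CMCT-free control, since strong natural stops make positions unscorable. Bands at most Gs and Us suggest unfinished reversal.
6. Label uridines positive in both assays as probable accessible pseudouridines. Choose targets supported by A and C reactivity, because a bright U alone does not establish an open stretch.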